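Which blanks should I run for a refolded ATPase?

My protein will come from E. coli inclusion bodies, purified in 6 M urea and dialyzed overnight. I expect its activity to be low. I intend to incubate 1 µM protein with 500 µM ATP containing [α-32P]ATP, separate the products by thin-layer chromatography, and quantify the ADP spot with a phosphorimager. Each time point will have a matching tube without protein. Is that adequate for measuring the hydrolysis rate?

Yes, that blank is the right one. Extra controls become necessary when a conclusion depends on small amounts of unlabeled ATP or ADP. Refolded Synechocystis PspA, for example, can give traces of both by LC-MS/MS without being offered ATP. In that sort of assay you would also extract untreated protein and plain buffer.

Your phosphorimager, however, sees only radioactivity, and all of the label comes from the ATP you supply. Unlabeled nucleotide makes no spot, whether it enters with the protein or during handling. Your substrate is also in 500-fold excess over protein, so a trace of unlabeled ATP would not appreciably dilute the label. An additional extraction would use up protein without changing the answer.

For each lane, divide the ADP counts by the combined ATP and ADP counts. Subtract the fraction in the matching protein-free lane, which covers spontaneous hydrolysis and labeled ADP in the stock. Multiply by 500 µM, plot against time, and take your rate from the initial linear portion.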